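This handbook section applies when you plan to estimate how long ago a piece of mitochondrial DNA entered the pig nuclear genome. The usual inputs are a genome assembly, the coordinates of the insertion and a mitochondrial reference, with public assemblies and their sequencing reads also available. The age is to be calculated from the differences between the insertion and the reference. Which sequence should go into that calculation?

Compare the insertion's identity to mitochondrial DNA across many assemblies before choosing a sequence.

1. Locate copies by their nuclear flanks and align them to one mitochondrial reference. Certain pig insertions show about 2% divergence in some assemblies and 10% in most, so they can look five times too young.
2. Check unusually high identities against that animal's raw long reads anchored in unique flanks, because assembly or error correction is the probable culprit.
3. Never date from an outlier alone, since all copies share one age. Without reads, use the lower identity that many assemblies share.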